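Ball milling with copper mesh is meant to link two kinds of molecule, azides and alkynes, using hardly any solvent. Bulky partners give little product in a short run. With ascorbate, which possibly keeps the copper active, and several more hours of grinding, they can give plenty. In general, the amount obtained when you happen to stop may be far below the amount obtainable.

Apply this idea to the following exercise.

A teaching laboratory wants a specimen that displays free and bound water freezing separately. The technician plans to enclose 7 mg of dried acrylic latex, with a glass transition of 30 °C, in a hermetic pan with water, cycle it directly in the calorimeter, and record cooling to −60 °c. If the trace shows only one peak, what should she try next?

The solution starts from noticing that the material gets one brief chance to perform. Under that rule, a low rate is indistinguishable from a low ceiling. Contact with water corresponds to milling time, and bound water to product, so she could reject a suitable polymer just as a chemist might reject a useful catalyst. Ascorbate has no counterpart here, and the remedy needs no additive.

Such films can lack the second peak when freshly wetted yet show it after a week in water, probably because water works inward slowly. Prompt cycling in the pan is no substitute, and also leaves total bound water about 15–50% short. She should immerse weighed pieces in excess deionized water for a week, then seal one and heat, cool and heat it at 5 °C/min. The next cooling should show free water near −20 °C and bound water between −40 and −50 °C. If it doesn't, she should lengthen the soak before changing polymers.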